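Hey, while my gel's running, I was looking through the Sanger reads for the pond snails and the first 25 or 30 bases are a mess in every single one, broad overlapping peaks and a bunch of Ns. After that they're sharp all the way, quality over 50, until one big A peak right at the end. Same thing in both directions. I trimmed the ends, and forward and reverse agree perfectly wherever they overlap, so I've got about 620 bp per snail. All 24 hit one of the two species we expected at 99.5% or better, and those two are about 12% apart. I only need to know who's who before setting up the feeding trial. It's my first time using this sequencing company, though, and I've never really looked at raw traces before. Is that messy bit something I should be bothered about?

No, that's completely normal, and your identifications are sound. The first 20 to 40 bases of almost any Sanger read are messy because the shortest fragments separate poorly in the capillary, whichever company runs them. The big A at the end is normal too, as the polymerase adds an untemplated A when it reaches the end of the PCR product.

Trimming was exactly the right thing to do. A quality score over 50 means less than one expected error in 100,000 calls, and your two directions agree. Mixed templates would give double peaks continuing through the read. With matches of at least 99.5% and the species 12% apart, even a few miscalled bases couldn't switch an assignment.

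There's no need to resequence anything. Keep the original .ab1 files, and record each snail's ID, matching accession and percent identity for your methods. If you later submit the sequences to GenBank, check that the primer sequences have been trimmed off as well.

Go ahead and set up the feeding trial, keeping the snails individually labelled so that each stays linked to its sequence.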